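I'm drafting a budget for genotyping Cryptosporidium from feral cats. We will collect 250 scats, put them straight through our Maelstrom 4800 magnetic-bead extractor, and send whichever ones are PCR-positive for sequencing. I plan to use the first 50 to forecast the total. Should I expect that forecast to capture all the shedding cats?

A quick forecast could undercount them, because direct cat fecal extracts from this instrument can inhibit PCR enough to miss positives. Compare a fixed target spike in negative extracts and water. If the delay exceeds three cycles, pilot a wash on paired aliquots: treat 100 mg with 1 mL of 2:1 chloroform:methanol in a fume hood, spin, discard the liquids, and extract the dried solids. Expect three to four cycles back, with existing positives retained. The cure is partial, so continue checking negatives. If delays fall and known positives amplify no later, budget from washed samples.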